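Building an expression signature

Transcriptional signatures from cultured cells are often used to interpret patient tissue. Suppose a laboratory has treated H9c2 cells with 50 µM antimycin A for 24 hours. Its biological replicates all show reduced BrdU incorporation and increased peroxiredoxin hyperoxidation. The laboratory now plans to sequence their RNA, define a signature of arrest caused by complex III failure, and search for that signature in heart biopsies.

Establish the cause of arrest before sequencing, or the signature may describe one bottle. Some antimycin lots leave these cells proliferating despite comparable hyperoxidation, and neither high dosing nor biological replication exposes that difference.

Run about three lots from two or more vendors together with vehicle, titrating each and confirming respiratory blockade by oxygen consumption. Evaluate counts and BrdU lot by lot. If all cause arrest, sequence each, ideally alongside myxothiazol, and retain the shared changes. If cells divide under any lot despite sustained blockade, the signature cannot represent arrest from complex III inhibition alone.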